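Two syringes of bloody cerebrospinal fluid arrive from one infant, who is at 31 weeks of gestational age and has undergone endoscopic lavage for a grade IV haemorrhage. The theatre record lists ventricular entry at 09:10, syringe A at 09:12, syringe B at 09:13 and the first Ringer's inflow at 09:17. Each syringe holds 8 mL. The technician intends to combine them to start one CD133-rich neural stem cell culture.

**When does combining fluid from this operation threaten purity?**

It does so when irrigation outflow is added to the initial cerebrospinal fluid, because washings grow into cultures with a much smaller CD133-positive share.

**Does either syringe contain such outflow?**

Neither does. Both were filled before the Ringer's solution started at 09:17, so they are two portions of the same undiluted fluid.

**How should the technician proceed?**

She should combine them as intended, spin at 370 × g for 10 minutes, plate in neural stem cell medium and run the routine CD133 check at passage 3.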